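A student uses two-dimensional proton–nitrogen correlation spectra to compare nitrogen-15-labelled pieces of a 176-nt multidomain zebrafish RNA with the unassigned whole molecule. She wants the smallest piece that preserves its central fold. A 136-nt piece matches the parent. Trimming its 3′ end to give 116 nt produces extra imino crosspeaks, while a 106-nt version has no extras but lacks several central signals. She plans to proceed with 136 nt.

The two shorter pieces fail in opposite ways.

**1. What might that mean?** The longer may carry a mispairing leftover strand, while the shorter lacks something essential. A native length could lie between them.

**2. What should she make?** She should fix the 5′ end and test every length from 107 to 115 nt, because one nucleotide can decide folding without models showing it.

**3. What if all fail?** She should continue with shorter, asymmetric cuts in 10-nt steps. Native folding can return, signalled by all core crosspeaks and no new ones.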